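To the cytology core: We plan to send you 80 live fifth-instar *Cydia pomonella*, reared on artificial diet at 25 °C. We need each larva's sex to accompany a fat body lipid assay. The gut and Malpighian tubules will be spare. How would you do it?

We would normally look for sex chromatin, the dark body of W chromosome copies in female nuclei. That identifies males by something missing, so it fails wherever development hides the marker. In the related *Lobesia botrana*, the body is clear in third instars, tiny or absent in fifth instars and fragmented in adults. Late females can pass for males, so that species calls for younger larvae or the gonads.

Your larvae are equally old, but the error requires a body that fades as ploidy rises, and in *C. pomonella* it stays large and single.

Send them as planned. We will fix the tubules briefly in Carnoy, stain with 1.5% lactic acetic orcein, and read many nuclei beside our routine controls, reporting larvae with a body as female and those without as male.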